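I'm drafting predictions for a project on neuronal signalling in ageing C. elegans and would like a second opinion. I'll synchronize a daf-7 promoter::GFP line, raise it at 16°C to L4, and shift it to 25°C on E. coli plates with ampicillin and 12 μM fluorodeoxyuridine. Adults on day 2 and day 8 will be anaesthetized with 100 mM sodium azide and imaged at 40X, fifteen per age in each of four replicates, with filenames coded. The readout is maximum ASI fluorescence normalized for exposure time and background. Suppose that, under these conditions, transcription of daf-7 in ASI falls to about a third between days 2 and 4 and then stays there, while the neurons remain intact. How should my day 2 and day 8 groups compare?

A promoter::GFP fusion reports transcription with a delay, because existing GFP has to be cleared before the signal settles at a new level. Taking a rough half-life of one to two days, the four or more days between the decline and your second measurement would remove about three quarters or more of the excess. Day 8 should therefore be approaching the new plateau, though perhaps still a little above it.

Could the transgene change with age independently of daf-7 itself? To hide a threefold fall, it would need an opposing age-related increase of similar size, and nothing here suggests one. The reporter is driven by the promoter whose activity you are supposing falls, and the neurons remain intact. Gut autofluorescence does increase with age, but ASI lies in the head, where local background subtraction works well. Both ages also share the temperature shift, plate additives and anaesthetic, and a few minutes in azide is too short to change GFP abundance appreciably.

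With unsaturated images, sixty coded animals per age should readily resolve a change this large. Compare the ages within each replicate, treating the four replicates as your independent units. Individual worms may overlap, but the day 8 group should be clearly and consistently dimmer, at roughly a third to a half of the day 2 ASI fluorescence.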